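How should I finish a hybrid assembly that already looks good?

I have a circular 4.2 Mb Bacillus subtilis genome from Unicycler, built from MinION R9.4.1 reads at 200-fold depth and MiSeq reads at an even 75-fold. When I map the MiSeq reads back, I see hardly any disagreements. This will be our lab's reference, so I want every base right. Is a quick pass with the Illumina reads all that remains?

Put medaka ahead of that pass. Clean Illumina mapping says little about repeats, where a short read can simply align to whichever copy it matches best. That is the likely, though unproven, reason why short reads alone leave a few dozen errors behind.

Run medaka once on the Unicycler FASTA, choosing the model for your basecaller. Give its output directly to NextPolish with your MiSeq reads, with no Racon in between. One round is often enough, but I would use four for a reference.

Don't lose your nerve halfway. After medaka you may have thousands of errors where you had tens. Most are homopolymer length mistakes, which short reads fix easily, and the long-read repairs remain once they are gone. You can reasonably hope to end in single digits.

The last tool has to manage that cleanup, so don't substitute Pilon or ntEdit, which can leave you worse off than if you had skipped medaka. To confirm the gain in your strain, also make a NextPolish-only version and inspect both read sets wherever the two finished genomes differ.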